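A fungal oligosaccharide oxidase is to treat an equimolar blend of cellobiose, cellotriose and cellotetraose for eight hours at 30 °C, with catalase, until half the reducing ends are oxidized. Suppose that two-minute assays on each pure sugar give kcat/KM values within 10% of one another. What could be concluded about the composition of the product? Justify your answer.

Model answer: The measurements describe substrates offered one at a time, whereas the question concerns substrates sharing a catalyst for hours. Passing from one to the other assumes that relative efficiencies survive the change. Any preference that emerges only in company goes unseen.

Here the constants predict roughly equal amounts of three acids. However, a fungal AA3_1 dehydrogenase that handles these sugars alike when separate takes cellotetraose fastest when they are mixed, for unknown reasons. The evidence is thin and concerns a different enzyme, but if the oxidase does likewise, its product will be richer in the longest acid than predicted.

We can conclude only that the individual efficiencies are similar, which does not guarantee equal consumption. To establish the composition, run the blend and each sugar alone in triplicate under the treatment conditions, keeping enzyme per reducing end constant. Sample during partial conversion, including the intended stopping point, and quantify all three sugars and their acids by chromatography. From the fractions converted, f, calculate ln(1 − fA)/ln(1 − fB) for each pair. Equal consumption requires values of one, within uncertainty.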